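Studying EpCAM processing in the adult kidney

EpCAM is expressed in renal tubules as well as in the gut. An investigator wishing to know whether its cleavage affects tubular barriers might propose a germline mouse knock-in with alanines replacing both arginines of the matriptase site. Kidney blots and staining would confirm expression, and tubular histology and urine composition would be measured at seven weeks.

A germline allele must also support the intestine. Double-alanine homozygotes develop severe gut leakage and die around weaning or earlier, much like EpCAM-null mice, with nothing amiss in protein level or localization.

Substitute glutamine or leucine for Arg80 alone. This curbs most excess intestinal cleavage and permits two to three months of life, albeit with colonic damage. Renal effects are less certain, so measure cleavage in kidney directly. Before further crosses, compare survival, histology and tissue function against wild-type littermates, EpCAM knockouts and tissue-specific matriptase knockouts. Keep the line only if it avoids the EpCAM-null pattern.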